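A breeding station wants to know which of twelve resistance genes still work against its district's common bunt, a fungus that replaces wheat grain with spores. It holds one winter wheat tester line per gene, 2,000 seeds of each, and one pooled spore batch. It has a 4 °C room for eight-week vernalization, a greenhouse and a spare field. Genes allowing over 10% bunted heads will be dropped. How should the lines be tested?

The decision concerns life on farms, yet one available route would rear the organisms somewhere quite different. Artificial surroundings can strip away protection or alter development, so a challenge often looks more potent there than it really is. For example, targocil stops *Staphylococcus aureus* growing in broth, but far higher doses can fail to halt the build-up of its target wall polymer in human serum, for unknown reasons.

Here the vulnerable organism is the wheat, and the challenge is the fungus. Prolonged early chilling probably weakens some resistances while favouring infection. The indoor route would therefore overstate disease, and the station could drop genes that protect crops well.

The 10% cutoff does not carry over to the greenhouse, so use the field. Coat seed with 0.75 g of spores per 100 g, include susceptible and resistant checks, and sow in autumn into soil at 5–10 °C. Plant at least two randomized blocks, with about 140 plants per plot, and repeat for a second season. Distrust passes if the susceptible check falls below 50%. Drop a gene only when field incidence repeatedly exceeds 10%, and record any failure seen only indoors as unconfirmed.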